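One measurement cannot separate two things that give the same value. I met this while reading about transcription, where start sites are inferred from RNA lengths after withholding a nucleotide to halt the polymerase. If the enzyme slips past the halt, RNA from a later start can match the length expected from an earlier one, whose use is then exaggerated.

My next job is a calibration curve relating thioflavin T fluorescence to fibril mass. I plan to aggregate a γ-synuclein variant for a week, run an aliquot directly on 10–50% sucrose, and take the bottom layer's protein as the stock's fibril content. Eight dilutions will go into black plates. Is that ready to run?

My depth in sucrose is their RNA length, and my equivalent of the overrun transcript is a dense oligomer, which can reach the 50% layer alongside fibrils. If this variant makes any, I'll assign the stock too much fibril, and every unknown read from the curve will inherit the error.

They can label the RNA's first nucleotide. I need a different distinction, the known failure of these oligomers to pellet in plain buffer. I'll first spin an aliquot without sucrose at 100,000g for 30 minutes and calibrate against total minus supernatant protein, checking by microscopy that the pellet is fibrillar. The supernatant then goes on the gradient, at 113,000g for 4 hours, to separate monomer from oligomers.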